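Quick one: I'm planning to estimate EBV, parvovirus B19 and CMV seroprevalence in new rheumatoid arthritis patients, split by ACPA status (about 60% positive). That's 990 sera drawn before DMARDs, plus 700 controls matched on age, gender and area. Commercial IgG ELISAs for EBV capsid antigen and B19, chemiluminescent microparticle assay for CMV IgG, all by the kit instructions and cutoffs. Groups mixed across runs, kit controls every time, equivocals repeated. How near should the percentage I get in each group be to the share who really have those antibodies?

The main thing peculiar to your sera is rheumatoid factor, which will be concentrated in the ACPA-positive group. To lower prevalence there, it would have to hide enough antigen-bound IgG from the conjugate to push positives below the cutoff. Serum contains roughly 10 mg/mL IgG, against perhaps tens to hundreds of micrograms per mL of rheumatoid factor. It does prefer clustered IgG, so some will bind on the solid phase, but after a typical ELISA dilution of about 1:100 it is unlikely to mask most of the available sites. Established infections usually give signals several times the cutoff, so even a 20% loss would reclassify only borderline sera. The familiar rheumatoid factor problem is false positivity in IgM assays, whereas all three of yours, including the microparticle assay, detect IgG.

Raised total IgG could push the other way by increasing background. However, a rise of perhaps 20 to 50% will seldom lift a clear negative over the cutoff. Sampling before DMARDs also avoids their effects on antibody levels, and saturation by strong positives doesn't matter for a yes-or-no result.

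That leaves ordinary kit error. Assuming roughly 97% sensitivity and 98% specificity, a true prevalence of 70% reads as about 68.5%, and 95% reads as about 92%. Those shifts should be similar across groups.

I would expect each percentage to fall within roughly one to three points of the share who really have the antibodies, with B19 perhaps the least exact and no important ACPA-related bias. When generalising to the population, your approximately 594 ACPA-positive patients, 396 ACPA-negative patients and 700 controls add 95% sampling margins of about four, five and three to four points for B19 and CMV, and about two for EBV. Your plan is sound as it stands.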